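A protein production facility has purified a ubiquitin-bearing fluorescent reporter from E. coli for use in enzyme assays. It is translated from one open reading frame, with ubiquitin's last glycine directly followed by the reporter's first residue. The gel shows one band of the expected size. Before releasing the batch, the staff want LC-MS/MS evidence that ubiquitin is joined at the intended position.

The procedure follows from how a junction peptide arises. Trypsin cuts ubiquitin after arginine 74, leaving its last two glycines on whatever they were joined to. The amount available for detection is the amount released multiplied by the fraction whose junction survives handling.

That fraction is a concern for thioesters on cysteine and oxyesters on serine or threonine. Heat and long incubations near pH 8 can lower it, which matters most when material is scarce. Here a ribosome made the junction, so it is an ordinary peptide bond. Its survival is effectively complete, and there is no reason for charged E2 standards or acidic digestion.

Boil the sample in reducing buffer, run the gel, and digest the band overnight with trypsin in 50 mM ammonium bicarbonate. If the reporter's first tryptic peptide has neutral mass M, the two glycines give m/z = (M + 114.0429 + 1.00728z)/z at charge z. Search against the full fusion sequence, and confirm the junction from an accurate precursor and fragments placing both glycines at the peptide's N-terminus.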